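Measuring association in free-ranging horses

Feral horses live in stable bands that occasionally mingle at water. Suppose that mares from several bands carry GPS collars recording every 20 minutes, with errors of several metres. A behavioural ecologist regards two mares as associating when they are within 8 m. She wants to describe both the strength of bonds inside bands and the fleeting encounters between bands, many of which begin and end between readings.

Check every pair's interpolated rate against its raw rate before interpreting either bonds or encounters. To do so, fit a continuous-time movement model to each mare and predict positions at shared one-minute steps. Score each 20-minute window once if any step falls within 8 m, and divide by days of joint tracking. Minute totals would look larger merely because there are more steps. Classify pairs as gained, lost, increased or decreased, keeping band-mates separate from other pairs.

Mares that seldom meet have little to lose, and interpolation can uncover their encounters. Band-mates can lose more than they gain. The likely explanation is that fitted tracks depart from the fixes, with nothing holding companions together. Neighbouring predictions share much the same displacement, so an entire window can miss an observed contact. This explanation is not firmly established, so examine predicted separations at moments of recorded association.

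Use the predictions to locate rare encounters, and present raw rates beside any weakened bonds. Repeat at 5 and 15 m to see whether the conclusions hold.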